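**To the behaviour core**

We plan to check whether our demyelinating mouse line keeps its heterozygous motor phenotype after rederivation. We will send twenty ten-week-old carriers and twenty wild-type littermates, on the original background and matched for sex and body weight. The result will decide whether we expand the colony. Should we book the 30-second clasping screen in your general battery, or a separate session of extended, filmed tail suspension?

**Reply**

The usual worry is that heavier mice hang differently, but your weight matching takes care of that.

My concern is that you would be judging subtle cases within a time allowance meant for obvious ones. Until enough time has passed, a late response and a missing response look the same. Reproductive biologists meet this in certain mutant mice whose uteri become receptive a day late: an implantation signal given on the normal day does nothing, although the same signal works the next day.

For you, the late response is the drawing together of the hindlimbs. Our quick screen would probably pass your carriers as normal, and you might abandon a good colony in the belief that it had lost its phenotype.

Please book the separate session. Mice with mild neuropathy can stay spread for a minute or two and close only by degrees, while most wild types stay spread through six minutes. Once your ethical approval covers it, we will film each mouse for six minutes without a break, taking it down if it shows distress. Send the animals coded. We will measure the angle between the hindlimbs at 1–2 and 4–5 minutes, and you should base your decision on how carriers compare with littermates in the later interval.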